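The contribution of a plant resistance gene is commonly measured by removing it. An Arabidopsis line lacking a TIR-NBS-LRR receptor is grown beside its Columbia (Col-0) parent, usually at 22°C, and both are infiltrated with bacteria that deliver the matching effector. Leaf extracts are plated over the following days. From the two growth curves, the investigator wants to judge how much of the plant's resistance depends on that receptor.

The answer can change with just 2°C. Cool chambers seem safe because heat suppresses immunity, but they also preserve backup defenses that can conceal a missing receptor. Against bacteria delivering AvrRps4, Col-0 lacking RPS4 can resist like wild type at 22°C yet be fully susceptible at 24°C. Part of the backup comes from SNC1, a temperature-sensitive resistance gene specific to Columbia. By 28°C, wild type loses resistance too.

1. Choose the temperature first. Grow and infect at 24°C for RPS4. For another receptor, pilot 22°C and 24°C, and use a setting at which wild type still resists.
2. Log temperature at leaf height, and keep humidity and light steady. Use four-week-old plants under eight-hour days, 70% humidity and 90–140 µmol photons/m²/s.
3. Infiltrate each genotype with effector-carrying bacteria and, separately, empty-vector bacteria at 5×10⁴ CFU/mL. Count on days 0, 2 and 4.
4. Calculate protection as the mean log10 empty-vector count minus the mean log10 effector count. Wild-type protection minus knockout protection estimates the gene's nonredundant contribution at that temperature.
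5. Retest slightly warmer if both genotypes are equally well protected. An unprotected wild type suggests excessive heat or a failed assay, while reduced empty-vector growth in a mutant indicates elevated basal defense.
6. To identify a backup, compare wild type, both single mutants and the double mutant at both temperatures. Candidates include SNC1 and paralogs such as RPS4B.

Confirm differences in independent experiments, and report the temperature and accession with each. A null at 22°C means only that the gene was not detectably required there.

The 24°C window rests on one receptor in one laboratory, and results elsewhere are mixed, so verify it in your own chambers. Some backups persist despite warming.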